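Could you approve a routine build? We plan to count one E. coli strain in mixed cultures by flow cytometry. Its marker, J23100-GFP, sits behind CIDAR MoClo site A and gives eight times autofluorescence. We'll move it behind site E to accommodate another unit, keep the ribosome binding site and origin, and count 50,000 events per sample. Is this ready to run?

You are giving a very short control element a new neighbour. When the protein reading an element touches DNA beyond its ends, that flanking DNA can help set its activity.

RNA polymerase reaches upstream of the -35 box, where your assembly scar lies. This is probably why J23100 is about 12.5-fold weaker behind E than behind A. Expect 1 + 7/12.5, or roughly 1.6 times autofluorescence, so many marked cells would be counted as unmarked.

Those four bases are enough to spoil the count, so keep the marker behind A if you can. Otherwise, insert 36 random bases between scar E and the promoter, since spacers designed to be neutral are unreliable. Screen about two 96-well plates of clones against your present marker, then retest and sequence the matches. Confirm the brightness in the finished plasmid before mixing cultures.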